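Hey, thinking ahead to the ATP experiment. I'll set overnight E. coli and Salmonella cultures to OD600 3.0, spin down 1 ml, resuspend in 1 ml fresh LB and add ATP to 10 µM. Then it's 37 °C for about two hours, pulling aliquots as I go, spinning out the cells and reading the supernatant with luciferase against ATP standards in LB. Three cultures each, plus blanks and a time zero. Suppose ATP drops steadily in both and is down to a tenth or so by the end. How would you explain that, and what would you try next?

I picture an ATP molecule arriving in warm, roughly neutral LB. On its own it is stable for far longer than two hours, and autoclaving has inactivated the broth's enzymes. Falling to a tenth requires a half-life of about 35 minutes, far faster than spontaneous hydrolysis. Your cell-free ATP blanks, incubated alongside, should stay nearly flat and settle that.

Meanwhile, the bacteria have gone from starvation to fresh food at roughly two billion cells per millilitre. They resume metabolism within minutes, soon run short of oxygen and start changing the broth. Could that dim luciferase relative to fresh LB standards? It would take tenfold suppression, which is unlikely in a buffered assay, and spiking ATP into a late supernatant would check it. Any ATP the cells release should be small beside 10 μM and would oppose the decline.

The molecule's likeliest fate is to pass through a porin into the periplasm and meet nucleotidases or phosphatases. These bacteria have no established route for importing much intact ATP, but they readily take up the resulting phosphate and adenosine. Losing 9 nmol in two hours requires only about 400 molecules per cell per second, a modest enzymatic load. That continues until the cells are removed, so I'd spin each aliquot promptly.

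I'd read the result as both species depleting extracellular ATP, most likely by hydrolysis in the cell envelope, although disappearance alone cannot distinguish breakdown from uptake. Next I'd compare live cells, heat-killed cells and filtered conditioned medium, to see whether the activity is heat-sensitive and stays with the cells. Then I'd follow labelled ATP in pellet and supernatant, separating ATP, ADP, AMP and phosphate chromatographically, since label in the pellet could simply be salvaged products. Breakdown products accumulating outside would support hydrolysis, and an E. coli ushA mutant would be a sensible first test of the enzyme responsible.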